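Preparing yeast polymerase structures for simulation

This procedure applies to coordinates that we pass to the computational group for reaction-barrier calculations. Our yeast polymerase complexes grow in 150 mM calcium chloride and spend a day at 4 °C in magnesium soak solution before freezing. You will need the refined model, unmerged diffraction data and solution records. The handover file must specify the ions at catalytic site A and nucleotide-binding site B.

1. List every cation in the records, then start site A at 0.7 calcium and 0.3 magnesium. Calcium can dominate this site even after soaking, so assuming magnesium could give the simulation the wrong geometry.
2. Refine site B and product separately from site A. Site B can exchange first, and product accumulates over time, so neither proves that calcium has left.
3. Cap site A's total occupancy at one, keep B-factors near the ligands' values, and try several starts, because occupancy and B-factor compensate for each other.
4. Refine calcium alone to occupancy p and estimate its fraction at a full site as (18p − 10)/8. This corrects for the lighter ion's 10 electrons.
5. Measure loosely restrained oxygen distances, which distinguish magnesium (2.1 Å) from calcium or sodium (2.3-2.5 Å).
6. Inspect the anomalous map, where calcium outshines both light ions. Trust a blank site only if sulfur or phosphorus shows.
7. Hand over your approximate refined occupancies, since the starting ratio is thinly supported and our enzyme may exchange completely. If calcium remains and pure magnesium is required, regrow without calcium.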